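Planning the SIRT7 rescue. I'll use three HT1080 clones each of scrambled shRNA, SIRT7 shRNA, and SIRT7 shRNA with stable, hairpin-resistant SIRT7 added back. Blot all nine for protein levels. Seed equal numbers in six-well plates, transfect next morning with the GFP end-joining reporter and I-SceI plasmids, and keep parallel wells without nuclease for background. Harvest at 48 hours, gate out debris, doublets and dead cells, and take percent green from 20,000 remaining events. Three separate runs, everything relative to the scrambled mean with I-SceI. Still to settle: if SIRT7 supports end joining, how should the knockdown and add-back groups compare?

Let's write percent green as the fraction of cells receiving both plasmids, multiplied by the chance that such a cell cuts and rejoins a reporter in time to glow. If roughly half are transfected and 10 to 30% of those turn green, we collect 1,000 to 3,000 positives from 20,000 events. That is plenty. Expression and cutting take many hours, joining takes minutes to hours, and GFP matures quickly, so 48 hours is a sensible window.

Could uptake distort the comparison? It multiplies straight into our number, and the wells without nuclease don't measure it. Individual clones might differ by a few tens of percent, but three clones per group partly average that out. To fake a halving and its rescue, delivery would have to fall from about 50% to 25% across the knockdowns and recover across the add-backs. Chance is unlikely to arrange that. A SIRT7-dependent change in uptake or expression could, although we have no particular reason to expect one that large in these readily transfected cells. It matters most if the difference proves small, and a little co-transfected red fluorescent plasmid would check it cheaply.

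Could the readout saturate? Each transfected cell may hold many reporter copies, and only one or a few need repairing. If the average number of productive repairs falls from one to a half, the green fraction of those cells falls from about 63% to 39%. Together with residual SIRT7 and backup joining pathways, that would soften the decrease without reversing it.

So if SIRT7 supports end joining, we expect the knockdown clones below the scrambled value of 1, and the add-back clones above the knockdowns and back towards 1, with little signal in the wells lacking nuclease. The drop should be partial, and rescue should be most complete where the blot shows near-normal SIRT7.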